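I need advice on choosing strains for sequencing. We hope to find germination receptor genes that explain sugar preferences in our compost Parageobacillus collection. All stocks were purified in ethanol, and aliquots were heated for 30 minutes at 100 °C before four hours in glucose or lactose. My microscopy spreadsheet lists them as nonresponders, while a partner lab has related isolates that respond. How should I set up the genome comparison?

Recheck the nonresponder labels before paying for genomes. Ethanol followed by that heat step can all but abolish sugar germination in Parageobacillus, although each activates spores when used alone. Your two groups may differ only in handling, in which case any gene association would mislead you.

For a quick check, assay your ethanol-purified stocks after four water washes, without heat activation. Ask how your partners prepare theirs.

Then grow three independent crops per isolate for four days at 55 °C. Compare untreated spores, ethanol alone (50%, one hour, 25 °C, four washes), heat alone (100 °C, 30 minutes, then ice) and ethanol followed by heat. This matters because the effect is known from only a few strains. Incubate at 55 °C with and without 100 mM glucose, and tally dark plus grey spores among 100–150 at zero and four hours.

Retest both collections on both sugars using the same single activation, and build your sequencing groups from those results. Keep a negative label provisionally only if both single treatments fail and the spores grow on rich agar.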